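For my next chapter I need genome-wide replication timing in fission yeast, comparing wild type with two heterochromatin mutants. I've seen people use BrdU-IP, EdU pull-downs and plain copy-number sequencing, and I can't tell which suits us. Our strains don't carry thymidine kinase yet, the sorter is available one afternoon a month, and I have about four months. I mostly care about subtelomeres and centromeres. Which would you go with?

I'd go with copy-number sequencing. It works in your existing strains, whereas BrdU and EdU need both thymidine kinase and a nucleoside transporter for efficient labelling. Building and checking those strains could take a month or more, and EdU can perturb the fission yeast cell cycle.

My first choice would be sort-seq, comparing S-phase and G2 cells from asynchronous cultures. Ethanol-fixed cells keep, so you can bank two or three replicates per strain before your slot. Stain with SYTOX Green after RNase, sonicate briefly, and aim for about a million cells and 10 million reads per fraction. Calculate S to G2 ratios in 1 to 5 kb bins, using each strain's own G2 sample because subtelomeric copy number can vary.

The catch is that fission yeast normally replicates before the daughters separate, so S-phase cells lie between 2C and 4C and are easily confused with doublets. Work out the gates on an ordinary analyser first, and check that sorted cells are enriched for septa. Use the first slot as a pilot and sequence it straight away, the next two for replicates, and the last month for analysis.

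If the pilot fails or sorting is too slow, switch to a cdc25-22 block and release, with about four hours at 36°C, release at 25°C and samples every 10 minutes through S phase. Start those crosses now as insurance. It needs no sorter, but high temperature can weaken silencing, so elutriation is better if you have access. BrdU-IP in hydroxyurea is only worth the strain building if your question becomes which origins fire early.

For your regions, mapping will be the main limit. Analyse the centromeric dg and dh repeats as pooled families, and use unique flanks for individual loci. The standard reference is incomplete at chromosome ends, so confirm key subtelomeric changes by qPCR. Wild type should show early pericentromeres and late subtelomeres, which gives you a built-in check on the pilot.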